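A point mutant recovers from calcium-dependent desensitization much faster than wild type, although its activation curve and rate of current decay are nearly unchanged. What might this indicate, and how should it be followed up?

Most likely the mutation destabilizes the desensitized state, speeding exit while leaving entry and activation largely intact. Alternatively, calcium may leave that state faster, if unbinding limits recovery. The desensitized state can bind calcium far more tightly than the activation curve suggests, so even a "calcium-free" wash might hold wild type there.

Start by measuring residual current during a long, saturating calcium pulse. Faster exit with calcium still bound should raise the plateau, whereas faster unbinding should barely change it, although a very small plateau could hide the difference.

Then compare paired-pulse recovery at several wash calcium concentrations, including one well below your usual wash (for example, 10 mM CDTA without magnesium). If wild type catches up there, the mutation probably weakens calcium binding to the desensitized state. Also measure steady-state desensitization after conditioning pulses. Vary pulse length too, since an advantage that grows with longer pulses suggests loss of a deeper desensitized state.

Use excised patches matched for current size and time after excision, because calcium clearance and PIP2 loss can both affect recovery. If the difference holds, try other substitutions at that position.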